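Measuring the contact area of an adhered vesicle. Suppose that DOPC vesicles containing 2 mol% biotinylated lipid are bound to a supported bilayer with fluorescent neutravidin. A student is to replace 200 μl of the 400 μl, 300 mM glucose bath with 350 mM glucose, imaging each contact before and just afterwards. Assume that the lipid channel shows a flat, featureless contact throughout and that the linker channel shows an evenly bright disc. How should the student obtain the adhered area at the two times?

The usual procedure is to trace the edge of the disc and take the area it encloses. This is valid whenever all the membrane inside that edge is attached.

It fails when a hyperosmotic shock opens blisters within the contact. Neutravidin is then pushed aside, even if it seems immobile after photobleaching, and the outline encloses dark holes where the membranes have parted. Here, however, mixing equal volumes of 300 and 350 mM glucose gives 325 mM. A step of only 25 mM produces almost no fracturing, and the lipid channel shows no blisters. The even disc can be read at face value as a continuous contact, and the measurement proceeds as follows.

1. Select one frame from before the exchange and one from just after it, both focused on the plane of the supported bilayer.

2. Measure the background in a nearby region with no vesicle, and subtract it from each linker image.

3. Define the edge by a consistent rule, such as the contour where the intensity falls to half its value in the interior of the disc.

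4. Count the pixels enclosed by that edge.

5. Multiply the count by the area of one pixel. For N square pixels of side p, the area is A = Np². If an equivalent radius is wanted, it is R = √(A/π).

6. Divide each vesicle's area after the exchange by its own area beforehand. Pairing the values in this way keeps differences in vesicle size from obscuring the change.

7. Repeat for the other vesicles, and summarise the ratios with their average and spread.

The student should report the full area within each outline as the adhered area, together with its relative change after the 25 mM step.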